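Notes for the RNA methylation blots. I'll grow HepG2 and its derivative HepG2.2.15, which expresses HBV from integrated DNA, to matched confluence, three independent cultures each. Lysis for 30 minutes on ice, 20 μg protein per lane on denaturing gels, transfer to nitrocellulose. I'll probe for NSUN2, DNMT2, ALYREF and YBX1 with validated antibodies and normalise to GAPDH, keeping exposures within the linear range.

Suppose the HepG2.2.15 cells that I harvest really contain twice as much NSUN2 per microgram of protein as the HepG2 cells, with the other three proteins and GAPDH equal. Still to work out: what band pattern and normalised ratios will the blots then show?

The NSUN2 band, at roughly 90–100 kDa, will be about twice as intense in the HepG2.2.15 lanes as in the HepG2 lanes. DNMT2, ALYREF, YBX1 and GAPDH will each look alike in both lines. With HepG2 set to 1, the normalised ratios will be about 2 for NSUN2 and about 1 for the other three, with some scatter among the cultures.

Each lane receives 20 μg, so twice the NSUN2 per microgram puts twice as much on the gel. A given protein should transfer and bind its antibody equally well from either lysate, and linear exposures keep signal proportional to amount. Since GAPDH is equal, dividing by it only corrects small loading differences.

Might the increase reflect this clone's history or its integration sites rather than HBV? That would matter if I later claimed that the virus caused it, but it cannot alter this prediction. The antibody detects the NSUN2 present in the harvested cells, whatever raised it, so I expect one doubled band and the rest unchanged.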